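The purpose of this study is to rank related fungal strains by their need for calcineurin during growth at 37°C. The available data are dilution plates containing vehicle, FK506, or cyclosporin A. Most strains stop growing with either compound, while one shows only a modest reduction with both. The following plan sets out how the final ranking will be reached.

The weak response will be treated as a probable lower bound on dependence, and we expect deletion to be more damaging. Each drug must enter cells, avoid efflux, and bind enough of its own partner protein. Both can fall short in one strain despite working in its relatives.

1. We will obtain two independent catalytic subunit deletions in every background, including the tolerant one. Where possible, we will complement at the native locus, since ectopic copies may restore only some phenotypes.
2. Parents and mutants will be spotted in fivefold dilutions on vehicle, 1 µg/mL FK506, and 100 µg/mL cyclosporin A, then held at 24°C and 37°C for 48 hours.
3. Dependence will be scored from untreated mutants against untreated parents. A loss of n spots corresponds to about a 5^n-fold reduction, with allowance for any defect at 24°C.
4. An untreated mutant growing worse than its treated parent will suggest incomplete inhibition. Further impairment of a mutant by a drug, especially FK506, will suggest additional targets.
5. Mutants will be compared across backgrounds, because true differences in dependence can accompany incomplete inhibition.
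6. Plates from 37°C will spend another 48 hours at 24°C. Regrowth will indicate arrest, and its absence will indicate death.
7. The ranking will be checked in triplicate shaken liquid cultures at both temperatures for up to 96 hours. A mutant's advantage on agar can disappear in liquid, so plates alone will never justify calling calcineurin dispensable.

Evidence for the gap between drugs and deletion is narrow and qualitative, so we will measure it in each strain and apply no correction factor. Uptake, efflux, and partner abundance will remain hypotheses unless tested. Drugs may approximate deletion well in sensitive strains, and the lower bound will not hold where off-target toxicity dominates.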